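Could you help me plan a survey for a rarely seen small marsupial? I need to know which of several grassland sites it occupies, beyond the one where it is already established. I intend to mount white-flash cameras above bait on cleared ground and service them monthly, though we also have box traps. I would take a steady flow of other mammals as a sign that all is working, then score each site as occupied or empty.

Start at the established site, because cameras can record other mammals steadily while mostly missing a resident. For Julia Creek dunnarts in Queensland grassland outside rat plagues, your setup yields confirmed records at very roughly a tenth of the rate of freshly baited box traps. Species probably react differently to each device. Findings are mixed across labs, so get figures for your own animal.

1. Swap cameras and traps every few nights at that site, keeping the bait equally fresh.
2. Count independent target records, with ten-minute gaps between camera events. Tally them with and without unclear images.
3. Divide by working device-nights to get each method's rate, p.
4. For your intended effort, n, calculate P = 1 − (1 − p)^n, and repeat at the count's Poisson limits. Treat P as generous where animals are sparse or repeatedly caught.

Take the better detector to the remaining sites, letting cost settle a draw. Give P for every site without a record, and score it as undetermined when P is low.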